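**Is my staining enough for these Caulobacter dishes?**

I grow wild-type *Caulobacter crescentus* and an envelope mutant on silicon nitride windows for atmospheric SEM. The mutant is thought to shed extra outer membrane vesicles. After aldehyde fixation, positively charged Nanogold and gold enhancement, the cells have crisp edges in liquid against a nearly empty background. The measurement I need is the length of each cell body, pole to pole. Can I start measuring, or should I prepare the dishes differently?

**Best answer**

Go ahead and measure the images you have. Enhanced Nanogold outlines the negatively charged cell surface well, and an outline is all that a length requires.

This preparation causes trouble when people count released vesicles. Those can stay indistinct beside beautifully labeled cells, probably because such small objects collect too little metal. Counting them calls for a further membrane stain with osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead. You are measuring whole cell bodies, however, so whatever your mutant sheds, you have no need for that overnight procedure.

Calibrate your software against the scale bar, select cells that lie flat with both poles visible, and trace the curved midline of each, leaving out the stalk. Decide beforehand how to handle dividing cells, and apply that rule to both strains. Summarize the lengths for each independent culture before comparing them.

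For any further dishes, keep to 6 µM Nanogold for 20 minutes and enhancement for 10 minutes, so that edges are labeled consistently across the experiment.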